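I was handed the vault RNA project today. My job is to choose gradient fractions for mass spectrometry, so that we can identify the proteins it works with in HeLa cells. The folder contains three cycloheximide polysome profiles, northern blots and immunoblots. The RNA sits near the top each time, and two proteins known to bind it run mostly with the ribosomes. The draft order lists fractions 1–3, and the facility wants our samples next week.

Why has the RNA left its partners? If it detached during handling, fractions 1–3 would give me the wrong proteins. Light fixation could mislead me too. Before ordering, I'll try 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature, quench with glycine and sonicate, which fixed polysomes tolerate. I expect to need about 2%, though that figure is little tested. I'll plot the RNA's share at 40S and heavier and go up until it plateaus, stopping short of poor lysis. Wider peaks are acceptable. Then I'll choose fractions.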